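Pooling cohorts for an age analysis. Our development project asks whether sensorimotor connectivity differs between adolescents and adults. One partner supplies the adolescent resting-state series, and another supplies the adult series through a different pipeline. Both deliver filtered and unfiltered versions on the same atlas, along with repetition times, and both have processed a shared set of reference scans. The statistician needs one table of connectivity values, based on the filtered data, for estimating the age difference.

1. Before merging, find the largest absolute difference between each scan's two versions. Zero shows that the filter option did nothing, whatever the filename says. Because pipeline follows cohort here, a skipped filter could pass for an age effect.

2. Plot each partner's spectra using the correct repetition times. A 0.01–0.1 Hz filter strongly suppresses power above 0.1 Hz, which reveals whether duplicates are both filtered. Do not judge by the low end, where detrending also removes power.

3. If processing differs, apply one filter to everyone's unfiltered series, so that both cohorts cover the same band.

4. On the reference scans, average z = arctanh(r) over sensorimotor edges, and calculate the paired pipeline gap before and after matching. Age is constant within each pair, so the change estimates the filtering contribution. Sparse evidence suggests several hundredths in z, enough to distort a small age effect.

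5. Send the matched table with the surviving gap. If that gap rivals the age difference of interest, request processing through one pipeline, because matching filters leaves other differences intact.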